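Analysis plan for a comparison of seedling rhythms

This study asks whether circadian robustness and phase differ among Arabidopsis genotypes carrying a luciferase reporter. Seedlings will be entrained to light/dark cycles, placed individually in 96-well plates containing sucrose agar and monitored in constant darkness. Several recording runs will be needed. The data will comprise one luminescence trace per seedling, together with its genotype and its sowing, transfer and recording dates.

Time in the wells will be minimized and held equal. Although a recovery interval seems harmless, light/dark cycles after loading can progressively damp the subsequent rhythm, leave more traces unfittable and delay peaks by around an hour each. Unequal intervals could therefore resemble genotype effects.

Entrainment will be completed on growth plates. Seedlings about six days old will be loaded shortly before dusk, when recording will begin. Sowing and transfer will be staggered between runs.

All traces will be fitted by FFT nonlinear least squares over one common window of at least three cycles. The second circadian peak will define phase, and the standard deviation of period will define precision.

Averaging relative amplitude error (RAE) over successful fits alone excludes the weakest seedlings. We will therefore also report the percentage of failures and an inclusive mean, calculated as (sum of fitted RAEs + number of failures) / total seedlings. Higher values indicate weaker rhythms.

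Because evidence for this deterioration comes from one laboratory, we will plot these measures and damping for age-matched controls given zero to three cycles in wells.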